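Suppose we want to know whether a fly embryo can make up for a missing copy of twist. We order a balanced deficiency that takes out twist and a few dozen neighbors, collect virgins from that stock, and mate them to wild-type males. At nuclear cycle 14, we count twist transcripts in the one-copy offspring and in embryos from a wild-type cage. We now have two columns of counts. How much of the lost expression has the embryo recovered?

Those columns cannot settle it, because we also changed the mother. Her deficiency can alter the egg and raise even zygotic transcription, so partial compensation may look complete. Set up the cross both ways. Take your main estimate from deficiency fathers mated to the same kind of females that produced your controls. Divide the one-copy mean by the two-copy mean to get R, and the fraction recovered is 2R − 1. If the directions disagree, report both and trust the paternal one. Some deficiencies may have no such effect, so measure yours.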